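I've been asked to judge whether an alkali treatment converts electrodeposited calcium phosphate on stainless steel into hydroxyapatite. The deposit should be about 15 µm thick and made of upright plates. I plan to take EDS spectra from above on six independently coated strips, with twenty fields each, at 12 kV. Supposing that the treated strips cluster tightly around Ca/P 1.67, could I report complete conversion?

Too little sampling is the obvious criticism, but six independent strips with twenty fields each should meet it. I'm less comfortable that I'd be reading a thicket with a method that assumes a plane. Signals from within a thicket pass through neighboring features on the way out, and the more easily absorbed one may be undercounted. Specimens with similar texture would share the error, so their agreement wouldn't reveal it.

My plates could screen phosphorus X-rays more than calcium's. The beam would also favor the upper material, which may convert first. Either way, I might call the treatment finished while much of the deposit remains calcium-poor.

I know that rough anodized coatings on titanium can give face-on ratios up to about 0.5 higher than their sections, enough to make a poor recipe look best, and that the sections seem to fit diffraction better. Absorption is only a proposed cause there, and my deposit is made differently, so I have grounds for a check but no correction to borrow.

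For now, I could report only an apparent ratio. I'll collect diffraction patterns, then embed strips in conductive resin, polish cross-sections and make sure that the plate tips survive. I'll run at least three line scans from the steel outward and compare the outermost 2 µm, without resin or voids, against the face-on value. A lower section value would put that reading in doubt, although wet polishing may remove soluble salts, so I'll report both. I'll claim conversion only if the sections stay near 1.67 there and deeper down, and diffraction shows apatite without the starting phase.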